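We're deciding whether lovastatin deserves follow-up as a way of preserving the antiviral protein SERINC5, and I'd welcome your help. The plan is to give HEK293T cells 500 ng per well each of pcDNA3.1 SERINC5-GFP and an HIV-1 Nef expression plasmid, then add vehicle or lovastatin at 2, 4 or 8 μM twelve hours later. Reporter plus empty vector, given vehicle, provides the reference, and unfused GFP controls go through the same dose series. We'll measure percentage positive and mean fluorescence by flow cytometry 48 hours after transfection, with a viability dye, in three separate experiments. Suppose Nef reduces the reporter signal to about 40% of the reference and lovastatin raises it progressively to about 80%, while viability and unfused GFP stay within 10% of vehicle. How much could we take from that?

Let's walk through what touches these cells. Transfection reagent and solvent are shared, and empty vector balances the DNA load. An expressing Nef plasmid could still compete with the reporter for expression, but relieving that competition wouldn't be an obvious action of a drug added twelve hours later. Harvesting shouldn't strip the signal, since we're reading GFP throughout the cell, and the viability dye removes leaky cells.

Next comes lovastatin, which could raise the reporter independently of Nef through promoter activity, slower division or autofluorescence. We need a twofold rise to get from 40% to 80%. Unfused GFP, assuming the same promoter, moves by no more than 10%, which would take us only to about 44%. Those general effects are far too small.

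The tag leaves a narrower question. Soluble GFP is stable, whereas the fusion is a membrane protein that travels to lysosomes, where acid quenches its fluorescence. Lovastatin affects cholesterol and the prenylation of trafficking GTPases, so it could slow SERINC5 turnover even without Nef. To explain everything, it would need to double the fusion's level selectively. We haven't excluded that, but a dose-dependent return towards the reference fits reduced Nef-driven loss well, and either route could preserve the protein. Adding reporter plus empty vector across the dose series would separate them: a roughly flat response supports Nef antagonism, while a similar doubling indicates general stabilisation.

We could conclude that lovastatin restores about two-thirds of the SERINC5-GFP signal lost with Nef, without appreciable toxicity or a general increase in expression. That deserves follow-up. We wouldn't yet have shown direct Nef inhibition, surface localisation or antiviral activity, so we'd add those Nef-free wells, blot for full-length fusion and Nef, and then measure surface SERINC5. These doses also far exceed usual plasma concentrations, so we'd treat it as a laboratory lead.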